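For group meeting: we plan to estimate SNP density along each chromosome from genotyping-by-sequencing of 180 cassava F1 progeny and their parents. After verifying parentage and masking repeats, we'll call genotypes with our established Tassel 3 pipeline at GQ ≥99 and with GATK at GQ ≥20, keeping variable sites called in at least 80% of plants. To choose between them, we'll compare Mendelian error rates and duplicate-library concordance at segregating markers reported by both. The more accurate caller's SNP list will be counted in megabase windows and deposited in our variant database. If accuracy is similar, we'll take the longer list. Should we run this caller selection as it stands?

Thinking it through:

Are the two quality cutoffs unfair? They look it, but GQ is not calibrated alike across callers, and measuring errors directly is a sensible response. Wrong parents would distort that measurement, but parentage is being verified.

What was Tassel's GBS pipeline built for? It supplied mapping markers, largely in inbred crops such as maize. There, excess heterozygosity exposes paralogs that have collapsed onto one locus. Cassava is highly heterozygous and retains many genes from an ancient genome duplication. Repeat masking will leave most of those in place. A fixed difference between two collapsed copies can then look like a SNP, with either caller. Would the filters remove it? Probably not. Pooled reads give it good depth, high confidence and few missing calls.

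Would the comparison notice? It examines only segregating markers that both callers report. Those are likely to be the cleanest sites, so I expect similar accuracy. The tiebreak then rewards the longer list. Yet the whole difference in length comes from sites that were never tested. A false site that appears heterozygous in nearly every plant could also count as variable without ever segregating. It would even agree between duplicate libraries.

Does that matter for this purpose? A linkage map would shed such sites later. A density count keeps every one. They could create false peaks and then enter the database as real variants. I cannot tell which caller will produce more, but I am confident that this test could pick the worse list.

I would not run the selection as it stands. Evaluate each caller's entire retained list, with its unique sites reported separately. Ask whether each site segregates as the parental genotypes predict, since 180 progeny give ample power to reject nearly universal heterozygosity or a few stray alternate calls. Then choose on the supported sites, and count and deposit only those.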